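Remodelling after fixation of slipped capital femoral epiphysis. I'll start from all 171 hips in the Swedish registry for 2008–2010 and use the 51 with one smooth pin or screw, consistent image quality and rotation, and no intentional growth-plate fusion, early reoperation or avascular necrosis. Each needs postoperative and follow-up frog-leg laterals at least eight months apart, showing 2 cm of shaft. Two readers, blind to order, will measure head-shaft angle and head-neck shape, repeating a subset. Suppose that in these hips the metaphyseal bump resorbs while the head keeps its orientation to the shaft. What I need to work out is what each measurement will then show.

The head-shaft angle compares the axis of the epiphysis, drawn perpendicular to a line across its base, with the axis of the shaft. The anterior metaphyseal surface supplies neither line. Head-neck measurements do depend on that surface: the alpha angle marks where the contour leaves a circle fitted to the head, and the offset measures how far the head projects beyond the anterior neck. Resorbing the bump moves that contour inward while leaving the epiphyseal and shaft axes where they were.

Could keeping only 51 of 171 hips alter this? If the retained children are younger or have milder slips, their average amount of resorption may differ from that of the whole registry. But each hip is compared with itself, and the question is what happens in these hips, where the anatomical change is already specified. Selection cannot change which measurement responds to it. Consistent rotation and blinded reading also make a spurious shift unlikely.

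So the alpha angle will fall and the anterior head-neck offset will increase, with the size of each change depending on how much bone resorbs. The head-shaft angle will stay essentially the same, with individual differences of a few degrees scattered around zero, comparable to those in the repeat readings. Together, the measurements will show a smoother head-neck junction on a femur whose head remains just as tilted.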